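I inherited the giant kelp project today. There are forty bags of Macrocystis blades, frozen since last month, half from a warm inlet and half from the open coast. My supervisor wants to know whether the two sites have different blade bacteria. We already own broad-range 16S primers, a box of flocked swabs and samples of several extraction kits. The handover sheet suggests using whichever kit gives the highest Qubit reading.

What would that reading actually measure? Some of it would be kelp. A swab tears the outer cells, and my primers will copy chloroplast 16S along with the bacterial genes. The Qubit also says nothing about alginate, which can stall PCR. I need intact bacteria separated from the host, and then clean DNA.

Freezing doesn't rule out washing. I'll put 1.5–5 g of mature blade pieces in sterile PBS with 1% BFR Peroxyvir, so its detergents and enzymes can loosen the film, and shake them for two hours (25 °C, 180 rpm). Fifteen minutes at 300 × g should drop the kelp fragments. The supernatant then gets ten minutes at 10,000 × g and 4 °C, and I'll extract what settles.

Bead-beating soil kits risk more chloroplast carryover, so QIAamp Fast DNA Stool is my first candidate, however little it yields.

I can't assume this transfers to Macrocystis. I'll pilot triplicates against swabs, include blanks, and test tenfold and hundredfold dilutions for inhibition. Bacterial reads, chloroplast share and replicate agreement will decide it.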